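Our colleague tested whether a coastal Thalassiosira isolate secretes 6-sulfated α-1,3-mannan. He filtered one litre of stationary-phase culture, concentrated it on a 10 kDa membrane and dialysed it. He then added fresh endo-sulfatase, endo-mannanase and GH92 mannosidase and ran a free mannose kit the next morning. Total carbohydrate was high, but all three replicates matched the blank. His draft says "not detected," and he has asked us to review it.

The draft should say "inconclusive." Concentration and dialysis keep other polymers with the mannan, and working enzymes can be entirely inactive on that mixture. Fresh enzymes, agreeing replicates and abundant carbohydrate cannot rule this out. Fucans may be responsible, although the evidence is limited and no inhibitor has been identified.

The essential repair is anion exchange before digestion. He should start with a 1.35 M NaCl wash and a 2.5 M elution, confirm by acid hydrolysis of salt steps where this isolate's mannose elutes, and desalt that fraction. He should digest it with excess enzymes (0.01–0.1 mg/mL) in 10 mM MOPS at pH 7.5 with 0.5 M NaCl and sea salts, alongside an undigested control.

His kit would also miss most of the product, which is mannose-6-sulfate. He must either add an exo-acting mannose-6-sulfate sulfatase or switch to PAHBAH.

His original wording is justified only if the repeat is negative and added pure mannan gives as much extra signal in the purified sample as in buffer. Differently structured mannans would still be possible.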